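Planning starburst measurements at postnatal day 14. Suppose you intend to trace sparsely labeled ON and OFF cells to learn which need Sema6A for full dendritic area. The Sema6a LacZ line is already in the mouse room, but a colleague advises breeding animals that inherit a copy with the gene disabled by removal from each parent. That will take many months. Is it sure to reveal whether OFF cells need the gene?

Yes, at this age germline deletion exposes the requirement: expect OFF arbors to lose nearly half their area. With the trap, you would see ON defects beside apparently healthy OFF cells. Residual activity is the likeliest reason, although the alleles have not been compared under matched conditions.

1. Cross a floxed male to a Sox2-Cre female to obtain a heritable deletion.
2. Backcross to C57BL/6 for five generations to reduce background differences, then intercross for homozygotes and wild-type littermates.
3. Confirm protein loss by western blot. Use a validated antibody or tag and a positive control so that an empty lane is meaningful.
4. Measure both populations on day 14, since that is when the OFF defect is established.
5. When assessing expression, image the dendrite side of each soma as well as its center, which can look blank in a positive cell.
6. Follow expression through development with a tagged allele or single-cell RNA sequencing. Each detects it in OFF cells, where antibody staining can fail.

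Accept the breeding time and base the conclusion on the deletion.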